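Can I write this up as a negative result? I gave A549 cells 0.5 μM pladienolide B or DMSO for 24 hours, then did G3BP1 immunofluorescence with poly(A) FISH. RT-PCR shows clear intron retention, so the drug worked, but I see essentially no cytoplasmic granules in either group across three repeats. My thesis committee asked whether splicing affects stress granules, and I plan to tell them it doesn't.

Unstressed cells have almost no stress granules, so your slides would look the same even if the drug had destroyed the ability to make them. A day of pladienolide B can come close to doing that.

Set up four groups: DMSO, drug, DMSO plus arsenite, and drug plus arsenite. Add the arsenite at 0.25 mM, 30 minutes before fixing. Score positive cells and granule area, nesting areas within repeats. Expect smaller granules after 6 hours of drug and very few after 24, though that timing comes mostly from one cancer line and needs checking in yours.

If assembly fails, back it up with isoginkgetin, SF3B1 knockdown and thapsigargin. Check that arsenite still raises eIF2α phosphorylation, and look in your FISH images for reduced cytoplasmic mRNA, the probable cause.

Should another inhibitor produce dots by itself, call them "stress-like granules" until tested. Madrasin dots contain G3BP1, TIA1 and poly(A) RNA, yet unlike canonical granules they lack eIF3b, eIF4B and RPS6 and resist both cycloheximide and ISRIB.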